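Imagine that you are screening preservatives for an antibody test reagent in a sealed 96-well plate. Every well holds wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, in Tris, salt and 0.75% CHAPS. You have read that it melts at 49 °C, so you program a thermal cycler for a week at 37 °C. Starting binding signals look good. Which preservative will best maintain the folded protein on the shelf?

Your plate may answer a different question, because roughly half the protein will unfold as soon as the block warms. The figure you read applies without detergent. In 0.75% CHAPS, the midpoint lies around 37 °C, some 12 °C lower, probably because detergent binds the hydrophobic surfaces that unfolding exposes. Your winner might simply be whatever protects unfolded protein.

So let the actual mixtures set the temperature. Scan tryptophan fluorescence from 20 to 95 °C in each, including a CHAPS-free control. Plot the barycentric mean wavelength, which is the intensity-weighted average, and take the steepest point of the first transition as the midpoint. Program the block 10–12 °C below the lowest midpoint, making sure that no curve has left its baseline there. If you cannot scan first, choose about 25 °C. Then compare binding on days 0, 1, 3 and 7 with material kept at −70 °C.

Please don't subtract twelve degrees from everything. The role of CHAPS is unproven, experience differs between labs, and detergents stabilise some proteins. Check each pairing yourself.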